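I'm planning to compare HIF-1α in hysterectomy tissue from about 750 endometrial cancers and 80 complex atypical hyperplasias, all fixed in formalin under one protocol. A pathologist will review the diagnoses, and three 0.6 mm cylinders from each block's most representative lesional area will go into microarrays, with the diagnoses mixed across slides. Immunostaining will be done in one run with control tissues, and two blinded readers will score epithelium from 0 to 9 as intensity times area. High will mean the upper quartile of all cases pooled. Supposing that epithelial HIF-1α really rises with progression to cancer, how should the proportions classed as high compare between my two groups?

Tissue microarrays were developed for bulky tumours, where a small core reliably contains lesional cells. Atypical hyperplasia is more focal and includes intervening stroma, so cores could miss it or appear weakly stained. However, its glands are crowded, sampling is directed to the lesion, and only epithelium is scored, so three cores should usually suffice. Patchy HIF-1α staining will misclassify some cancers, but would have to be missed very extensively to erase a real rise.

Immunostaining also assumes that fixation preserves the level present in life. HIF-1α responds quickly to oxygen, and a uterus undergoes surgical ischaemia and fixes slowly. Both groups are hysterectomy specimens handled under one protocol, however, so this should mainly add noise.

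The pooled threshold constrains the numbers. About 208 of 830 cases will be high, and because cancers make up 90% of the pool, they largely set the cutoff.

The proportion classed as high should therefore be greater in cancers, at roughly 26 to 28%, with hyperplasias below 25% and possibly far below. For illustration, 8 high hyperplasias (10%) would leave 200 high cancers (27%). Tied scores may shift these percentages, but the direction should hold, with the size of the difference showing mainly in the hyperplasia figure.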